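Agreement is weak evidence when every test is open to the same misreading.

Milling a delicate drug with a carrier can degrade it, probably through impact heat and shear. Thermal, diffraction and infrared results may nevertheless all indicate a good product, since depleted powder can look much like properly complexed drug.

In flies, RNA interference and somatic CRISPR can both sicken animals that would be healthy with the gene deleted outright. Possibly separate artefacts converge on one symptom. Neither set of tests distinguishes the favoured explanation from its rival.

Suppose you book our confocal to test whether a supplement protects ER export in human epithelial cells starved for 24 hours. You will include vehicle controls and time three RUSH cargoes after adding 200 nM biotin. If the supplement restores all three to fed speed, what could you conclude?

Only that it shortens the interval from biotin to Golgi. Like powder signatures or sick flies, that readout has several explanations, and here the tests also share a physical step. A supplement that merely hastened release would seem to rescue every cargo.

There may be no general defect to rescue. By 24 hours, other assays can be normal while RUSH lags, possibly because starvation affects release. We recommend adding an aggregated FKBP cargo, released with 50 µM SLF ligand, and trigger-free endogenous SNAP-tagged ERGIC-53. Claim general protection only if starvation slows all three assays and your supplement restores them.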